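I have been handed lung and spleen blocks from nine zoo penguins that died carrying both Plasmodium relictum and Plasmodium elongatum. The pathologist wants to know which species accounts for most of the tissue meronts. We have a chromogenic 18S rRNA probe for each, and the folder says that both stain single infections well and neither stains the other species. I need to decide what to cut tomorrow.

A probe can pass those controls yet overlook meronts in a mixed infection, so adding my two counts may not give the total. I'll cut consecutive sections from every block and put a genus-wide Plasmodium probe between the two species probes. Matching regions will give me species densities A and B and genus density G. If A + B matches G within the variation between repeated genus sections, I can use A/(A + B). If it falls short, I'll report 1 − (A + B)/G as unassigned, and call a species predominant only if its own density clearly exceeds half of G.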